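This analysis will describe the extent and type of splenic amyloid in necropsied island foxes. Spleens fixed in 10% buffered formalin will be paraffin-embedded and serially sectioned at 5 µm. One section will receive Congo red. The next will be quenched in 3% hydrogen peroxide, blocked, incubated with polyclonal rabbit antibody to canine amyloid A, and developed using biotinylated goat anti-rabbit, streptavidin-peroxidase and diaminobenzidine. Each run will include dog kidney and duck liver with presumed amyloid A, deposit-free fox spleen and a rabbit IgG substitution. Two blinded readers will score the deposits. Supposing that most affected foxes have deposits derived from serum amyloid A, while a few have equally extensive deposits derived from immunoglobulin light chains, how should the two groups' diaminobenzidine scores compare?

Congo red binds the cross-beta structure common to all amyloid, so it shows the extent of deposits whatever their precursor. Diaminobenzidine marks where the antibody has bound, and therefore depends on which protein makes up the fibrils. Amyloid A is well conserved among canids, and a polyclonal antibody recognises several epitopes, so the canine reagent should bind fox amyloid A. Light chains are unrelated and lack those epitopes.

Splenic blood could contribute brown colour through its peroxidase activity, but the quench suppresses this. Any remainder would also appear in the deposit-free spleen and rabbit IgG controls, and would not follow the extracellular deposits on the adjacent section.

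Foxes with amyloid A should therefore score clearly higher, with staining that matches their Congo red-positive areas. Foxes with light-chain deposits should score at or near background despite equally extensive Congo red staining. Provided the run's controls behave, these will be recorded as non-AA amyloid, since naming their precursor requires separate typing.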